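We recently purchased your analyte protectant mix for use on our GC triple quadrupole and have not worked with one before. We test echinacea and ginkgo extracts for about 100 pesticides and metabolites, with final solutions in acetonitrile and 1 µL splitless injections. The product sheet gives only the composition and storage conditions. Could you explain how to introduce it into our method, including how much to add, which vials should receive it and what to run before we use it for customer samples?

Add the same amount to every vial, including calibrants, blanks, QCs and samples, so that all are protected from active sites.

1. Start with 30 µL per mL of final solution. Check this against the listed composition, aiming for roughly 0.2 to 1 µg each of sorbitol and gulonolactone per injection, if present.
2. Fit a fresh liner and prime it with about five protected matrix injections.
3. Wash the syringe with acetonitrile/water, then acetonitrile, to prevent sticking.
4. Compare zero, half, normal and double doses in spiked extract, choosing the lowest that gives good peaks without interferences.
5. Compare protected solvent and matrix calibrations for every analyte in each botanical. Paraoxon-methyl and fenchlorphos oxon can read low against protected solvent standards, possibly because gulonolactone interacts with the matrix. Keep matrix matching if slopes differ by over 20%, or validate a protectant-free injection for suppressed analytes.
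6. Before reporting samples, verify retention times, ion ratios, full-batch stability and five reporting-limit spikes per matrix (70 to 120% recovery, RSD within 20%).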